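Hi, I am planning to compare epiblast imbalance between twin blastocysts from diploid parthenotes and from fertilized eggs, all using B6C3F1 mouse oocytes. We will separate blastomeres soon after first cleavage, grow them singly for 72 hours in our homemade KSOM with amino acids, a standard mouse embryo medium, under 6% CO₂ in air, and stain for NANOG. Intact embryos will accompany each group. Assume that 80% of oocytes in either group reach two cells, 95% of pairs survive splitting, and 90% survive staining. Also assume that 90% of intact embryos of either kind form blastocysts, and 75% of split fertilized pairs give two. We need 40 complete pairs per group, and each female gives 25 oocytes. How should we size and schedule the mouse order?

Let's take the fertilized oocytes through first. Multiplying 0.80 for cleavage, 0.95 for splitting, 0.75 for two blastocysts and 0.90 for staining gives about 0.51 complete pairs per oocyte. Forty pairs need 78 oocytes, so four females would cover that group with some intact controls. It is tempting to double that and order eight.

But when I take the parthenotes down the same path, one number is missing. We know they cleave and survive separation, and we know intact ones make blastocysts. The 75% for twin blastocysts belongs only to fertilized embryos. Can we borrow it? The oocyte strain is shared, diploidy removes the problem of haploid development, and the lack of a paternal genome is best known for causing failure after implantation. The equal intact rates also argue against a generally bad medium.

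None of that tests a parthenote blastomere on its own, though. It has been artificially activated, then loses its zona, its sister and half the embryo's material, and spends three days alone in homemade medium at atmospheric oxygen. A weakness that an intact embryo absorbs could show up only then. I don't know that it will, but needing both twins magnifies any shortfall. If the halves behave independently, 75% of pairs corresponds to about 87% per half. At 50% per half, only 25% of pairs succeed, and you would need about 234 oocytes, or ten females before controls. If hardly any succeed, more mice will not rescue the comparison.

So I would order four females first and divide their pooled oocytes between the groups, running the full procedure with about ten oocytes per group reserved for intact controls. That gives roughly thirty split pairs each, enough to distinguish 75% from 25%, and these can count towards your total if the protocol stays unchanged.

Place the second order only after scoring that run, sizing it from the observed yield and again running both groups together. Expect about five more females if parthenotes keep pace, and if they collapse, fix their culture conditions before buying any more.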